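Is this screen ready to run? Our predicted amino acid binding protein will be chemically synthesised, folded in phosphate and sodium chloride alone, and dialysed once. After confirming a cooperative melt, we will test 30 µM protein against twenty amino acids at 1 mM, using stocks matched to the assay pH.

Acidic or basic compounds can produce false shifts, but your matched stocks take care of that. The plan does resemble those in which a starting material secretly provides the test substance, flattening the comparison. A protein digest can do this in bacterial cultures by delivering iron before any carrier is added.

Binding proteins made in cells probably bring metabolites along. They can ignore millimolar ligand until exhaustive dialysis uncovers a shift near 10 °C, so their flat screens need repeating after stripping.

That requires an earlier encounter with a ligand. Your protein will fold without host or broth, in simple salts, so it has no amino acid to collect. Go ahead with the single dialysis, include protein-only wells, and take shifts of about 2 °C or more to calorimetry.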